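A microbiologist who stains a bacterial film violet and dissolves the dye in ethanol naturally assumes that the liquid's colour reports the staining. Yet treated films can hold back more dye than controls, possibly because their cells attach more densely. A real increase then stays behind on the glass.

Someone collecting tiny cells from seawater likewise trusts a prefilter rated at twenty times their diameter. A fibrous cartridge can nevertheless remove a third or more, probably by trapping them within its thickness. Both workers miss target in material that they never examine.

Now consider a job in zebrafish.

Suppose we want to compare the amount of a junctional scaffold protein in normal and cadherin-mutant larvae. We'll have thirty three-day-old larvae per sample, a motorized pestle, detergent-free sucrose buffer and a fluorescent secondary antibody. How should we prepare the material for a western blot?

Habit says to spin out the debris, which would create another unexamined leftover. Like the filter, a gentle spin may catch things we expect to pass, since small proteins travel with large membranes. Like the film, the pellet may retain different shares in different groups. If the mutant's scaffold detaches from junctions, more could stay in the supernatant and look like increased expression.

That needs checking in fish, but in worm homogenates even 1,000 rpm can make redistribution resemble a twofold loss. A gentler step is therefore no assurance, although a coarser filter helps with seawater. Measure the total by disrupting and boiling larvae in SDS buffer, uncleared. Then spin matched detergent-free homogenates, bring each pellet to its supernatant's volume, and blot equal volumes beside the input. Use those fractions to judge redistribution, and the uncleared lysate to judge abundance.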